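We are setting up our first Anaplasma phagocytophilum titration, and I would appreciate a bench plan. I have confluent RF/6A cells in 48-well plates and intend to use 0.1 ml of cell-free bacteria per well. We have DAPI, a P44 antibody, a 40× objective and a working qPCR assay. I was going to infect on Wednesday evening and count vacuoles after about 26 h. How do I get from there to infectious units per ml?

Your plan needs one essential addition, which is chloramphenicol at 16 h. These vacuoles do not fuse, so each marks one infectious unit until exocytosis starts at about 18 h. After that, the original vacuoles disappear and small secondary ones arise nearby. At 26 h, expect an answer something like fourfold too low, though you cannot rely on that as a conversion. The drug stops the bacterial protein synthesis that exocytosis requires.

Have the plates ready before the sample. An hour in medium at 37°C costs about half the infectivity, and your qPCR will miss that loss because the DNA remains.

At 5 pm on Wednesday, add two parallel twofold dilution series, with a second plate for quality checks. Centrifuge for 3 min at 1,000 × g and incubate for an hour. Rinse twice with warm buffer, feed with antibiotic-free medium, and return the plates to 37°C and 5% CO₂.

**At 9 am on Thursday, add chloramphenicol to all wells at a final 105 µM (34 µg/ml), and do not wash it out.**

At 5 pm, fix the counting plate in ice-cold methanol for 10 min. Waiting until 7 pm is also fine. Stain with DAPI and your antibody, choose wells showing fewer than 50 double-positive vacuoles per 40× field, and average four fields per dilution. Multiply the average by the ratio of well area to field area and by the fold dilution, then divide by 0.1 ml.

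Each dilution should give half the previous count. Fix the second plate with paraformaldehyde and stain for vimentin, which outlines vacuoles, and the late marker APH_0032. You want full vacuoles beside the nucleus without APH_0032. If you see empty, marker-positive ones at the surface, or groups holding one bacterium each, suspect that the drug was late or ineffective.

The timetable has been worked out for only one strain in these cells. If yours differs, first put hourly supernatants on fresh monolayers, and schedule the drug about two hours before the first sign of release.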